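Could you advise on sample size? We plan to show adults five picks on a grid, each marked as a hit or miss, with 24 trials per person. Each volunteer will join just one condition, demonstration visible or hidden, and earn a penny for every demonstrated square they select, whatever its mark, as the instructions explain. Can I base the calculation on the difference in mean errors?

Carry-over between conditions is the usual worry, but nobody does both of yours.

You are averaging across people, which misleads when a few change their aim and the rest don't. In reward-search versions of this task, hiding the demonstration leads some adults to reproduce it, misses and all, and their lost rewards get mistaken for forgetting. That requires faithful copying to count as an error. You pay for every demonstrated square, so reproduction is the goal, and a perfect copier scores perfectly.

Go ahead with an ordinary two-group calculation. Take each person's mean number of omitted squares as one observation. For a difference of half a standard deviation, with 80% power and a two-sided 5% test, recruit about 64 per group.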